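A histologist would naturally assume that a protein missed by two different antibodies is absent. Yet mouse sections containing a long proline-arginine repeat protein can stain for neither its tag nor its repeat, while denatured extracts reveal it. Both stains need accessible target, which the protein's shape possibly denies them.

A protein engineer likewise trusts a mutation found in every winning clone. But a neutral variant can dominate the library before selection, possibly through a copying bottleneck, and the winners merely inherit it. In both cases, apparently separate confirmations rest on one foundation.

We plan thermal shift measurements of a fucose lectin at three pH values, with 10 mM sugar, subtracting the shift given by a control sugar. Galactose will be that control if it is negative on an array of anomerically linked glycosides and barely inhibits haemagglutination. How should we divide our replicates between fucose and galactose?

The control qualifies through two tests, and if one fault can defeat both, their agreement gives false confidence.

| | Sections | Clones | Lectin |
|---|---|---|---|
| Agreeing evidence | Two stains | Several winners | Two negatives |
| Common dependence | Accessible target | One library | Binding must tolerate a tether or displace the reporter |
| Independent check | Denatured extract | Unselected clones | Free-sugar calorimetry |

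A separate pocket that buries the anomeric hydroxyl rejects tethered galactose and leaves red cell binding untouched. If this lectin has one, the subtraction would probably understate stabilisation by fucose in every replicate.

A sugar negative in both assays can bind as tightly as the main ligand, so measure it in solution before allocating wells. Titrate 50 µM lectin with twenty 2 µL injections of 20–50 mM sugar, subtracting sugar-into-buffer heats. Include fucose and several candidate controls, and repeat flat titrations at another temperature. Choose a control whose occupancy, [sugar]/(Kd + [sugar]), is negligible at 10 mM, then replicate it and fucose equally.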